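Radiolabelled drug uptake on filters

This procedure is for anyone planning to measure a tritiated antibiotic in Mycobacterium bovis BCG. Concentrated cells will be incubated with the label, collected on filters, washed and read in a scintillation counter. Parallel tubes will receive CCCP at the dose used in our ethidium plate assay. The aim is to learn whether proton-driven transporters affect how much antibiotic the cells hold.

1. Keep your candidate list intact if CCCP leaves the counts unchanged. In LC-MS assays of M. abscessus, a dose that raises ethidium can miss a protein from a proton-driven family that limits linezolid. Filter assays in BCG should be checked for the same problem.
2. Test ethidium and the labelled drug on portions of one culture, with and without CCCP, at the filter assay's density, medium and incubation time. A response in dilute wells may not carry over. If ethidium is unresponsive, try diluting the cells or varying the dose.
3. Induce CRISPR interference against each candidate, allowing enough time for depletion in this slow grower. Include uninduced cells and a non-targeting guide to expose unrelated effects.
4. Divide background-corrected filter counts by input counts and optical density, then take the depleted-to-undepleted ratio. This follows the drug itself without relying on CCCP.
5. Repeat the counting after complementation with guide-resistant active and predicted inactive operons, since recovered growth need not mean less drug.
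6. Describe a reversible increase as evidence that the protein limits accumulation, because this workable test does not prove pumping. Record unchanged inhibitor tubes simply as "no detectable CCCP effect".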